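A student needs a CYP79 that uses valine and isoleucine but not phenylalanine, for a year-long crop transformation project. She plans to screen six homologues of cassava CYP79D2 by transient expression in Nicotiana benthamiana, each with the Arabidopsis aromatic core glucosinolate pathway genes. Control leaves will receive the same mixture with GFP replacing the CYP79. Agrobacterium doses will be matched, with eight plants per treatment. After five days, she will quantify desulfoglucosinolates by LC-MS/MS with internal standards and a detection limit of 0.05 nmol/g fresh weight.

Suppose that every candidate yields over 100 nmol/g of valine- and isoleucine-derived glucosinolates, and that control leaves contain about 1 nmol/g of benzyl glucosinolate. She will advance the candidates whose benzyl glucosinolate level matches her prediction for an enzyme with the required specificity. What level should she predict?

The benzyl glucosinolate in the control tells us that the leaf supplies a little precursor, presumably phenylacetaldoxime, without any added CYP79. It is tempting to reason that an enzyme which ignores phenylalanine will leave this background alone, and so to predict 1 nmol/g. Predicting zero would overlook the background altogether.

Measurement is not the obstacle. The background is twenty times the detection limit, internal standards help correct for recovery, and eight plants should give a useful mean. Matched Agrobacterium doses also make unequal infection an unlikely explanation for a shift.

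Consider, however, what the downstream enzymes are doing. In the GFP leaves they are nearly idle, with only a trace of oxime to process. In every candidate's leaves they are making over a hundred times as much product. Valine- and isoleucine-derived intermediates may compete with the aromatic ones for CYP83B1 and later enzymes, while drawing on glutathione and the sulfate donor PAPS. A perfectly specific candidate could therefore push benzyl glucosinolate well below 1 nmol/g. A candidate with slight phenylalanine activity could make up that loss, match the control, and be the very one she advances.

Could she simply choose the lowest value? That is unsafe too, because candidates making more aliphatic oxime may suppress the background more strongly. The shift could even run upward, if abundant oximes occupy the host enzymes that normally dispose of phenylacetaldoxime, or stress the leaf into making more. A fall seems the likelier outcome, but the GFP control cannot establish its size. Tens of nmol/g would strongly suggest phenylalanine use, whereas values near the background remain ambiguous.

We can thus be fairly confident that these data support no single predicted level, and that matching 1 nmol/g is the wrong rule. She should use the screen only to discard candidates with large increases. Before committing a year, she should express the remainder in yeast microsomes and test directly for oxime formation from phenylalanine, with valine and isoleucine assayed alongside to show that each preparation is active.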